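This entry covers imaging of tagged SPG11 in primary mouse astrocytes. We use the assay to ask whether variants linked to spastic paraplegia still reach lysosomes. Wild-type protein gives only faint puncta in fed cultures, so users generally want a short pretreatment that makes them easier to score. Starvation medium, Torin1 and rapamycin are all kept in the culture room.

1. Try starvation first, because it releases mTORC1 from lysosomes. Inhibitors can trap mTORC1 there, possibly excluding other Rag partners. In HeLa cells they push SPG11 below its fed level within an hour, so they could make a healthy variant look defective.

2. Pilot wild-type protein, because astrocytes may differ. Compare an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin, noting the expected kinase activity, Rag state and mTORC1 location for each.

3. Co-stain mTOR and LAMP1. Substrate phosphorylation falls whether mTORC1 leaves or stays, so only location separates the treatments.

4. Amplify the tag with an antibody and include an hour of 100 nM wortmannin. Recruitment needs PI3P, so this marks the floor.

5. Count puncta at a fixed threshold, keeping empty cells, and divide each treated mean by its replicate's vehicle mean. Brightness misleads because released protein fills the cytosol.

6. Score variants under whichever condition raises the count. Describe any drug-induced loss as possible competition, and test whether RAPTOR knockdown prevents it before claiming more.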